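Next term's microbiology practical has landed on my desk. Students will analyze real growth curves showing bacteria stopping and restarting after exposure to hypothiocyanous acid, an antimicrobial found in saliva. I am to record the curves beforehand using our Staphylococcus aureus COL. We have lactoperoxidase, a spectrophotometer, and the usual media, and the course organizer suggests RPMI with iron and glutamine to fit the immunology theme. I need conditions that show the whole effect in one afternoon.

The first thing to do is put the cultures in LB. That choice probably decides whether the students see anything. In LB, I can expect a delay of about an hour near 135 µM HOSCN and about two hours near 250 µM, followed by normal growth. In supplemented RPMI, even the higher dose is likely to give a curve resembling the control, and a dilute enzymatic stock leaves little room to go higher.

My instinct would have been that rich broth soaks up the oxidant and thiol-poor RPMI preserves it. That predicts the wrong order. Perhaps something in RPMI consumes HOSCN, or perhaps it makes the cells hardier. The handout should leave the explanation open.

On the day, I need freshly generated HOSCN with the enzyme removed by filtration. Its concentration comes from the loss of 2-nitro-5-thiobenzoate color: ΔA412 times the dilution factor, divided by (2 × 14,150), gives mol/L for a 1 cm path.

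Three separately grown cultures get divided at an OD540 of 0.5, always the same because more cells clear more oxidant. Each set gets single additions of 0, 95, 135, 175, and 250 µM, topped up with buffer to equal volumes. Otherwise the class could be measuring dilution. Four hours of readings should capture both arrest and recovery, and 175 µM is my likely choice for the worked example.

Before labeling anything a pause, I need colony counts from just before treatment and 30 minutes afterward. A decrease would mean partial killing, which I should watch for particularly at the top dose.

For the organizer, I will also run 250 µM from that batch in RPMI beside its own control. If only LB stalls, the medium is implicated. Support for this ranking is limited to COL at up to 250 µM, so I will not present it as a rule for other strains or oxidants.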